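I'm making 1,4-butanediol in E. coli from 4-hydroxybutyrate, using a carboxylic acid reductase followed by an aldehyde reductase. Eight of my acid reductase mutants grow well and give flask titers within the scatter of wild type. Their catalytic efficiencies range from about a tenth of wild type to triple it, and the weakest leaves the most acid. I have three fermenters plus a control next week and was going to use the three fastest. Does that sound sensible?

Include your weakest mutant, since it maintains titer. At higher fermenter flux, fast reductases can make aldehyde faster than it is removed, injuring cells and regenerating acid. Leftover acid therefore doesn't establish that you need speed.

Compute v = kcat × S/(Km + S) across likely substrate levels to confirm the order. Run the slowest, your best flask producer, and one in the widest remaining rate gap against wild type. Compare diol, acid and biomass time courses. Evidence that slow mutants win is slim, so repeat whichever leads.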